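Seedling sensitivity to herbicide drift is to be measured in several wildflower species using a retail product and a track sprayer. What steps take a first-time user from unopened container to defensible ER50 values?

Follow OECD 227, the vegetative vigour test. Read the label and safety data sheet, arrange protective equipment and waste collection, and record the batch and active content, noting whether it is expressed as acid equivalent. Choose a concentrate with a single active ingredient. Have it assayed, since even a sealed pack can differ from its label, shifting every ER50. Failing that, request a batch certificate of analysis and report rates as nominal.

Check germination early, since many wildflowers need chilling or scarifying. Grow seedlings to two to four true leaves, then run a range-finder at 0.1, 1, 10 and 100% of field rate. For the main test, use about seven rates spaced two- to threefold around each species' estimate, plus water controls, with six to ten pots each.

Get trained on the sprayer and calibrate it to about 200 L/ha by weighing water caught in dishes at plant height, rechecking during and after spraying. At that volume, 100 g active/ha needs 0.5 g/L. Shake the container, dilute freshly using the measured content and sample each solution for analysis. Spray controls first, then ascending rates. Once dry, randomise the pots and water from below to avoid washing off residues.

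At 21 days, record survival and injury, then dry shoots at 60 °C to constant weight. Controls should look healthy, with at least 90% survival. Calculate delivered rates as measured concentration (g/L) × measured deposit (L/ha). Fit a log-logistic curve per species, for example with drc in R, using pots as replicates. Report ER50 in g active/ha with 95% intervals, or as above the highest rate if inhibition never reaches 50%.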